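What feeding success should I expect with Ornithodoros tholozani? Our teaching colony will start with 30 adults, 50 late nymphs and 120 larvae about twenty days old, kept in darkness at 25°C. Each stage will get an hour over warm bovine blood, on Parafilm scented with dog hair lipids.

Best answer: You are using one feeder across a wide range of body sizes. A surface that large animals penetrate easily can shut out tiny ones, so a single forecast won't cover them all. Expect many adults and nymphs to feed, but few larvae, probably because they are too small to attach. You could easily write off a healthy hatch as weak.

These larvae can, however, survive a night immersed in blood and engorge there. Yours are within the workable window of 14–32 days after hatching. Starting with a few microcentrifuge tubes, drop five larvae into 100 µL of heparinized bovine blood, no more than a week old, and hold overnight at 35°C. Allow for losing roughly one in ten. Rinse three times in phosphate-buffered saline, dry on tissue, and house the fed ones singly in ventilated tubes. Give any that stay flat another immersion a week later.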